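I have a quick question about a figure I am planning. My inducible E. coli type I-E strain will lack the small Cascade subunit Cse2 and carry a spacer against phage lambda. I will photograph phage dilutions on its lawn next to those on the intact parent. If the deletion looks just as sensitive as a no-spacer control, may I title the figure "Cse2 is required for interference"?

Hold that title. Type I-E cells missing Cas6e can lack plaque protection yet cut target-plasmid transformation about tenfold, so for Cse2 and lambda your photograph would leave the question open.

Induce deletion and parent, then electroporate each separately with empty vector, a protospacer-plus-PAM plasmid and a single-mutation escape version. Compare colonies per microgram within each strain across three or more repeats, expecting roughly a 100-fold target drop in the parent. If the deletion also restricts only the target, write "Interference persists without Cse2". If it shows no drop, write "Interference is undetectable without Cse2 under these conditions".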